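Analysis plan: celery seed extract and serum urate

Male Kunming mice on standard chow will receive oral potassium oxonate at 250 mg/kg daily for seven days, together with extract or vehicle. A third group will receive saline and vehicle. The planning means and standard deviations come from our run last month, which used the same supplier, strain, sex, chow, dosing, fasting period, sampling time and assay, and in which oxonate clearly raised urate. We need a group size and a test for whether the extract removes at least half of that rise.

We will use a conventional power calculation. Planning values mislead when they come from another regimen, especially when oral effects are scaled from injections. In chow-fed ICR mice, oral oxonic acid at 1.5 g/kg twice daily for one to three days can leave urate near saline levels four hours after dosing, and added inosine brings it to only about 120 µM. Our seven-day regimen, however, can raise urate in Kunming mice without a precursor. Because our estimates come from this laboratory under identical conditions, last month's run already serves as the pilot.

The target difference, d, is half the earlier gap between the oxonate and saline means. With s as the oxonate group's standard deviation, about 16 × (s/d)² mice per group will give 80% power at a two-sided 5% level. We will compare the two oxonate groups by Welch's t-test and report the difference with its 95% confidence interval.

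Responses vary among laboratories, so readers should check induction against our concurrent saline group. We will also report kidney histology, since this regimen can cause injury.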